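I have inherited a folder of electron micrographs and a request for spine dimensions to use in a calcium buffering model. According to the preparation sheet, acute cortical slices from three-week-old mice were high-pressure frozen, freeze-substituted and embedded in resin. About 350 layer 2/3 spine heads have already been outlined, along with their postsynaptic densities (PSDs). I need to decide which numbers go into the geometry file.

Do these need rescaling? Aldehyde immersion followed by conventional dehydration can shrink heads while sparing PSDs. For that preparation I would start from ×1.22 for head diameter, ×1.81 for volume and ×1 for PSDs, checking against frozen tissue because laboratories disagree.

But these slices were high-pressure frozen and freeze-substituted, so they already are the reference preparation. Enlarging the heads would introduce an error. I will check the pixel size, derive head and PSD dimensions from the outlines as usual, and enter them with no shrinkage factor.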